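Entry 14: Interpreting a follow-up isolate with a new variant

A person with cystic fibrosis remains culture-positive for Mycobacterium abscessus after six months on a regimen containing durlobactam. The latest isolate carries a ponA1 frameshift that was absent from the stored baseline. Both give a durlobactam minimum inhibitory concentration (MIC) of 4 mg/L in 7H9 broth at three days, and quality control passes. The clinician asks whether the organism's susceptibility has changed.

Likely explanation: The isolate may be resistant in a way that broth does not reveal. PonA1 loss can increase the MIC on agar by more than sixteenfold with little or no movement in liquid. The essential fix is to change format, since rerunning the broth assay will not resolve the question.

What to do:

1. Issue an interim comment: "Resistance is suspected and cannot be excluded by broth testing. PonA1 loss confers high-level resistance on agar in laboratory strains."
2. Grow fresh cultures of the baseline isolate, the latest isolate and a susceptible reference.
3. Fill 48-well plates with Middlebrook 7H10 agar containing durlobactam at 1, 2, 4, 8, 16, 32, 64 and 128 mg/L. Include agar without drug.
4. Decide in advance how haze and isolated colonies will be scored.
5. Bring each culture to an OD600 of 0.05 and spot 15 µL per well, all in the same run.
6. Incubate for five days. A temperature of 37 °C is reasonable, but validate it and the endpoint locally.
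7. Confirm growth in the drug-free wells, then take the lowest concentration that prevents visible growth as the MIC. The type strain should read about 8 mg/L.
8. Divide the latest agar MIC by the baseline agar MIC. Growth in the top well gives a lower bound, so a baseline of 8 and a follow-up above 128 would mean more than sixteenfold.
9. Repeat independently. Report a reproducible increase of fourfold or greater as reduced susceptibility, stating the medium used.
10. Compare the genomes to confirm that the isolates are related. In future cases, do not skip agar testing because ponA1 is intact.

Cautions: The threshold is a working rule and not a clinical breakpoint. Present knowledge rests on one strain background, and medium or reading time may contribute to the discrepancy. Whether Mueller-Hinton broth behaves similarly is untested, which you can check by running it in parallel. Consequences for durlobactam–β-lactam combinations and for the patient's response remain unknown.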